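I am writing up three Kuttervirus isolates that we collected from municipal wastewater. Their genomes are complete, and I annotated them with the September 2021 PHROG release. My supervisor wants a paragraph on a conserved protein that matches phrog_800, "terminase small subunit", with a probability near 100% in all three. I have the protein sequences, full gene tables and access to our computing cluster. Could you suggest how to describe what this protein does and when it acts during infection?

Hold off on writing about packaging, because that label is probably wrong and the protein is more likely a deoxynucleoside kinase. Your score establishes similarity to phrog_800 without testing its name. All three isolates would inherit the same mistake. Here is how to check your own genomes.

1. Verify membership using HHblits profiles built against UniRef30. The PHROG match should reach 80% probability with an E-value of 1e-4 or less.
2. Search the complete tables for duplicated single roles, especially another small terminase. Kutterviruses normally have adjacent small and large terminase genes far from phrog_800. Give that small subunit the packaging role.
3. Compare every profile with pdb70, even the confidently named ones. Consider matches with probability greater than 80% and E-value less than 1e-3. For this protein, look for deoxynucleoside kinases, and check that the alignment spans most of it.
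4. Inspect the following genes. Look for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. A deoxynucleoside kinase fits naturally into that pathway.
5. If structure and context agree, override the label despite its score, and record the original name, release and reasons. If they disagree or reveal little, call the function uncertain. Distance from the large terminase would not be enough alone, because phage genomes are mosaic. Leave other labels in place where they fit.
6. Confirm the same gene order in related phages, and check that each isolate retains its usual small terminase.

If those checks hold, describe a putative deoxynucleoside kinase that would help supply DNA building blocks before and during replication. Packaging is a separate, later process, so this changes both parts of your answer.

Say that the activity, exact substrate and timing are inferred computationally from closely related phages. An enzyme assay and an expression time course could test them. Also check the current PHROG release, whose label may differ.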